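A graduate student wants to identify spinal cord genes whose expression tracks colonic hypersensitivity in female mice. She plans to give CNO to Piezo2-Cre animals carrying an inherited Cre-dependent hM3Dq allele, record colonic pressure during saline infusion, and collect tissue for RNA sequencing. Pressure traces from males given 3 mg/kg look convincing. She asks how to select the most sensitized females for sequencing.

Question 1. What must change before she selects any samples?

She needs different mice. Lineage-wide hM3Dq makes the male dose lethal to females, while much smaller or intrathecal doses still provoke dyspnea. Expression profiles from such animals could reflect respiratory distress.

Question 2. How should she obtain suitable tissue?

She should restrict the receptor to colonic afferents, using Piezo2-Cre mice of both sexes without the inherited hM3Dq allele. She injects retrograde hSyn-DIO-hM3Dq-mCherry AAV (about 5 µL into 20 µL of saline) at four colonic muscle sites and waits two months. She records before 2 mg/kg intraperitoneal CNO and within one to two hours after it, monitoring breathing. At collection, she verifies mCherry in T13–L2 and L6 ganglia and its absence from L4.

Question 3. Can she then call the female gene changes a hypersensitivity signature?

She can do so only if females actually sensitize, which they may not. Males provide the positive control, and a sex-by-treatment test compares the responses. Existing evidence is too slight to exclude modest effects, but raising CNO or picking the highest traces would not establish one.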